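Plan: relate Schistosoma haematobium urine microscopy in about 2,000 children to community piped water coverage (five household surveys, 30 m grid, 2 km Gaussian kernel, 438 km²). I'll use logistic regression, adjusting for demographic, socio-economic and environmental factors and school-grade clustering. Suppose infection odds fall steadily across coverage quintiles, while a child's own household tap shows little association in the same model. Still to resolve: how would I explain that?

Your household tap variable borrows its logic from infections acquired by swallowing water, where a clean supply directly protects its owner. S. haematobium lacks that property. Cercariae penetrate skin at shared streams and dams, so a child with a tap can still be infected while swimming. When most neighbours have taps, fewer people visit those sites, fewer children accompany them, and less egg-bearing urine reaches the snails.

Kernel smoothing assumes that influence fades gradually with distance, whereas transmission follows paths and watercourses. Your 2 km choice could therefore affect the estimate. However, it is a plausible walking scale, and coverage at nearby bandwidths should be strongly correlated. A moderate mismatch would usually blur a gradient and is unlikely to manufacture a steady one across five quintiles. Refitting at 1 and 3 km is enough to check this.

Collinearity could also hide a household effect, but that would require tap ownership to vary little within neighbourhoods. Coverage averages over many homes, so useful variation should remain. The width of the household interval will tell you how much benefit you can exclude.

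I would explain your result as community-level protection: widespread piped water reduces contact with and contamination of shared water, while one household's tap adds little once neighbourhood coverage is held constant. The two findings are biologically consistent. Present this as the likeliest explanation of an observational association, and support it by checking whether children without taps also have less infection in well-served areas.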